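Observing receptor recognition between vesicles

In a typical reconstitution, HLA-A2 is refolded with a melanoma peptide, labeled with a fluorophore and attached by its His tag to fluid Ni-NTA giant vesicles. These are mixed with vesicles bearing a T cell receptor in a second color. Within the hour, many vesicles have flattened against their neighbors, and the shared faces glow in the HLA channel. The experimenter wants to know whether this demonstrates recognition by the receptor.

First image the HLA vesicles by themselves, at the same loading. Refolded, labeled class I molecules can stick vesicles together and gather between them, so bright faces can appear even with an inactive receptor.

After subtracting background, divide contact intensity by the sum of both free-membrane intensities. Overlap gives 1, as a lipid dye or CD58 alone should. Higher HLA values across three preparations indicate self-binding. In the mixture, score HLA–HLA and HLA–receptor pairs separately, because only the latter can provide evidence of recognition.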